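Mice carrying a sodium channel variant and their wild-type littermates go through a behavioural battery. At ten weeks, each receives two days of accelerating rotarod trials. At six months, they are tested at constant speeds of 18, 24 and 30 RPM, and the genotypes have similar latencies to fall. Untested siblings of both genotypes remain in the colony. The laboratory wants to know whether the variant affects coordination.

**1. Do the similar latencies establish normal coordination?**

No. Mutants that can still learn may compensate after a few sessions, enough to conceal a clear deficit at all three speeds. Accelerating trials count as training, and identical training can benefit genotypes unequally. How long masking lasts is uncertain, so the intervening months offer no guarantee.

**2. What should the laboratory do next?**

It should give the untested siblings the constant-speed protocol as their first motor test, at six months, and examine results by trial and sex. A deficit in these mice alone suggests compensation in the others, while normal performance supports preserved coordination. Cohorts can differ for other reasons, and the evidence for masking rests on one line. A direct test would randomise littermates to training or none, test them at one age, and estimate the interaction between genotype and experience.

**3. What can be reported meanwhile?**

"No genotype difference was detected at six months in mice given accelerating rotarod trials at ten weeks. A deficit offset by that training remains possible."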